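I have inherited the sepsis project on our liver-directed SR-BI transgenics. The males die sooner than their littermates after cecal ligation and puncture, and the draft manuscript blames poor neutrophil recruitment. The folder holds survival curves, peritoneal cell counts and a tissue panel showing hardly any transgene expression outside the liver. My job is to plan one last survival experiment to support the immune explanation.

I cannot blame neutrophils yet. Mouse adrenals stock cholesterol from HDL, so an overexpressing liver can leave them nearly empty at rest, whatever they express themselves. I will stain adrenal lipid with Oil Red O and compare corticosterone between genotypes during sepsis.

The survival experiment needs four arms, with transgenics and littermates each receiving either methylprednisolone plus fludrocortisone or vehicle. I will judge each steroid arm against its own genotype's vehicle arm, since harming littermates could also bring the curves together. Transgenic rescue, alongside depleted lipid and lower corticosterone, would suggest an adrenal contribution.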